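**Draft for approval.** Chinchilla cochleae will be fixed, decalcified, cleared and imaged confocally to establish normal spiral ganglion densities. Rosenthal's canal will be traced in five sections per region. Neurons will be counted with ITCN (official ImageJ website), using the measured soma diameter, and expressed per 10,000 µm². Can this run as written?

**Comments.** The draft tells a detector what size to seek, but not how faint a candidate to reject. An unstated limit still operates, at whatever value the software supplies, and a low one turns background into data.

The cited download is one of two ITCN versions, and reportedly has no threshold field, running at 0.0. It overcounts guinea pig neurons about 1.6-fold, probably by including weak maxima. Your reference values may likewise come out high, making healthy ears counted by hand look depleted. Amend as follows.

1. Specify the UC Santa Barbara version at threshold 0.1.
2. Count identical areas from each turn blind by hand, and divide manual by automated totals.
3. Correct with that ratio. The 0.63 used for whole-cochlea estimates from counts at 0.0 is a guinea pig value.
4. Record the source, threshold and correction.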